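A pipette hovers nanometres above the sample in ion-conductance microscopy, and its clearance shrinks over strongly charged surfaces. Those surfaces read too low, so a weakly charged film lying on them seems too thick. My general note from this reading is that a readout with two inputs can credit one with differences in the other.

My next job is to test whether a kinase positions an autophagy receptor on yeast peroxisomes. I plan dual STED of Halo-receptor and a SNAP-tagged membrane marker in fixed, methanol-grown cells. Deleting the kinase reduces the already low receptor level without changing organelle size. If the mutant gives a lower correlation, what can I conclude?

My r corresponds to apparent height, and receptor level to charge. Fewer labelled molecules probably mean a noisier profile and a smaller r, so I could claim misplacement when the kinase only maintains abundance. Unlike the pipette's offset, this error is scatter, and I need better signal.

Seeing receptor dots on the membrane won't make their STED profile fit to correlate. I'll put Halo, a denser label than SNAP, on the marker and reserve STED for that channel. I'll record receptor-GFP confocally, piloting the mutant first. Then I'll plot r against receptor intensity, where a real positioning defect should persist among equally bright organelles.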